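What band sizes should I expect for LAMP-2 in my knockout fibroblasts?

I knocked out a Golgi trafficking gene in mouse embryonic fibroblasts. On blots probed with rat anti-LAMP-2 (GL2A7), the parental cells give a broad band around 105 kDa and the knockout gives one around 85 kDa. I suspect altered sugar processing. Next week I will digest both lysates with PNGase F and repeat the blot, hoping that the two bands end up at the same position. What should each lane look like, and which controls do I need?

With that antibody, expect your usual 105 and 85 kDa bands in the undigested lanes and no band in either digested lane. GL2A7 tends to lose mouse LAMP-2 once PNGase F has acted on it, and two blanks cannot tell you whether the proteins converged. This rests on little evidence and has not held in every lab, so check it by including a GL2A7 blot in the following plan.

1. Choose a LAMP-2 antibody shown to detect the deglycosylated mouse protein. This decides whether the experiment can answer your question. Try one against the glycan-free cytoplasmic tail, making sure your fibroblasts express the isoform it recognizes.
2. Predict where that antibody's band will fall. Roughly 390 mature residues at 0.11 kDa each give about 43 kDa, and O-glycans may add a little.
3. Prepare a digest and a mock for each cell line. Give all four tubes the same denaturation and incubation, omitting only the enzyme from the mocks.
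4. Run replicate blots for the new antibody, GL2A7 and a control glycoprotein. LAMP-1 detected with C54H11 is suitable because that clone tolerates digestion.
5. Examine the controls first. Normal mocks and a strong, lowered LAMP-1 band suggest that any GL2A7 blank reflects failed binding. Seeing LAMP-2 with the new antibody settles that. Missing mock bands instead suggest degradation or sample loss.
6. Compare the cell lines on the new antibody's blot. If their bands differ in the mocks and line up after digestion, the original gap reflects N-glycosylation.

If you cannot get another antibody by next week, consider Endo H, for which this signal loss has not been reported. It removes high-mannose and hybrid glycans while leaving complex ones, so a larger shift in the knockout would suggest less Golgi processing. That addresses glycan maturation, but it will not give you the mature protein's core mass.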